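A microbiologist would expect the darkest culture to hold the most pigment precursor. For pyomelanin, the precursor can instead be most abundant when colour first shows and barely detectable later, probably because it oxidises while its products go on darkening. The finished culture conceals its own history.

So can a simulated digestion. With some lipid formulations, aqueous drug concentration collapses minutes after enzyme is added, possibly because digestion products temporarily exceed what the medium can solubilise. It then partly recovers, and the last sample makes the collapse look mild.

Each endpoint comes after continuing chemistry has covered up an early event.

**Exercise**

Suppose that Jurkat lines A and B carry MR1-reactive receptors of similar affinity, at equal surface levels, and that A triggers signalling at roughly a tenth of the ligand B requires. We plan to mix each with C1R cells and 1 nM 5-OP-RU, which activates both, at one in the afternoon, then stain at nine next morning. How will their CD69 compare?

**Solution**

The morning sample is the dark culture or the finished digest, and A's advantage is the early event. As in the digest, a shortfall gets made good: B keeps accumulating CD69 while A flattens out. Expect similar readings, possibly identical ones, which would wrongly suggest that equal affinity means equal sensitivity.

To see the difference, stain at five that afternoon. At about four hours, a dose can separate receptors that it leaves level overnight. Give the anti-CD3 controls those same four hours, and compare both intensity and percentage positive. One dose only ranks the lines, so to measure the gap, titrate from 0.0001 to 1 nM and divide B's dose by A's at an equal response.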